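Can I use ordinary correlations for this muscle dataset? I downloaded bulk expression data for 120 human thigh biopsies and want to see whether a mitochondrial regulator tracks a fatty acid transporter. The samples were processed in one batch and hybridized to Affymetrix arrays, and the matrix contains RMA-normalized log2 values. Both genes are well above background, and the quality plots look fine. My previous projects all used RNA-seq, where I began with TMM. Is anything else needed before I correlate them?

Yes, you can use ordinary correlations. The extra step worth remembering belongs to bulk RNA-seq, where many genes' counts are not proportional to the number of reads in the library. Scaling each sample by a single factor can then leave genes tied to library size, strengthening some correlations and cancelling others. With such data, you would test each gene against log library size after normalization and apply a gene-wise correction if dependence remained.

Your values come from hybridization arrays. They are fluorescence intensities, so there is no read total and no library-size scaling to produce that effect. RMA has already performed background correction, quantile normalization and probe summarization. You should not apply TMM or treat summed intensities as a sequencing depth to regress out.

Check that the probe sets map to the intended genes, then plot one gene's log2 values against the other's. Use Pearson's coefficient if the pattern is roughly linear without influential outliers, or Spearman's otherwise, and give a confidence interval. As usual with whole tissue, remember that differences in fibre or cell composition may contribute to the association.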